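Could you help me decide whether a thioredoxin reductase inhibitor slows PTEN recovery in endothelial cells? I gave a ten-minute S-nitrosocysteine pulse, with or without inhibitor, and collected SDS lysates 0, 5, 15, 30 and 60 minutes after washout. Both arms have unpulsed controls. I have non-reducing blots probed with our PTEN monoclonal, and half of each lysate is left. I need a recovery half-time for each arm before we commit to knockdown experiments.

Your half-times depend most on which quantity you fit. PTEN oxidized by S-nitrosocysteine may give very little signal with a monoclonal antibody. In that case, oxidized/(oxidized + reduced) starts falsely low, and the cells can look recovered while much of their PTEN is still oxidized. Follow the deficit in the reduced band as it closes.

First, clear any excess alkylator from the saved lysates and dispense each into three tubes, including the unpulsed controls. Incubate with vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes in a dark block at 25°C. Treat a known S-nitrosothiol with the same ascorbate to show that it is active.

Second, quench using non-reducing sample buffer with 100 mM maleimide. Keep matched tubes on one gel, and include the appropriate unpulsed control on every gel.

Third, express each reduced band relative to its lane's total-protein stain, giving R for vehicle and T for DTT. Normalizing to summed PTEN would cancel much of the change you want to follow.

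Fourth, inspect T before fitting. A flat T, with summed PTEN in the vehicle lanes dipping after the pulse, shows that the protein was present but escaping detection. If T drops, consider degradation, cell loss, irreversible oxidation or incomplete reduction. This check matters because the evidence for poor detection comes from a single antibody in another cell type.

Fifth, read the ascorbate lanes. Expect DTT to restore the band and ascorbate to leave it weak if the product is a disulfide. Rescue by ascorbate would suggest an S-nitrosothiol.

Finally, calculate the following against each arm's own control:

**Percent loss at time t = 100 × (1 − R_t/R_unpulsed)**

Estimate when the loss falls to half its value at washout, and compare that time between arms across independent experiments. Where DTT recovery is complete, 100 × (1 − R/T) will also indicate whether the inhibitor raises basal oxidation. A reproducibly longer half-time with stable T would justify the knockdowns.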